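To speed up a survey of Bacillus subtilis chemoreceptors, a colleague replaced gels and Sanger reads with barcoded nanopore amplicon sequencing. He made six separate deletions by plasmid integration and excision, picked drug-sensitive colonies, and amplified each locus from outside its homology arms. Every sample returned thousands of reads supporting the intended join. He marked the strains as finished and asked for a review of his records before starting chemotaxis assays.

**Review**

The joins are convincing, but the strains are not yet verified. Amplicon reads, however numerous, come only from DNA between the chosen primers. A receptor gene that was single-copy in the parent can end up at another position during construction, where both this sequencing and the drug screen would miss it. Expression from there could conceal a chemotaxis defect. How often displacement happens is unknown, and the masking is a possibility that has not been demonstrated.

For each target, he should run a PCR whose two primers bind inside the portion removed. Chemoreceptors share conserved signaling domains, so he must avoid those along with the arms and residual coding ends. He should test several independent, purified clones, with a parental positive control, a template-free control and an unrelated amplicon from each extract. A backbone PCR should confirm vector loss.

Approval requires working controls and no internal product, which excludes that segment throughout the genome. Positive clones need restreaking and fresh DNA, since mixtures and contamination also give bands. Any that remain positive should be discarded before assays begin.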